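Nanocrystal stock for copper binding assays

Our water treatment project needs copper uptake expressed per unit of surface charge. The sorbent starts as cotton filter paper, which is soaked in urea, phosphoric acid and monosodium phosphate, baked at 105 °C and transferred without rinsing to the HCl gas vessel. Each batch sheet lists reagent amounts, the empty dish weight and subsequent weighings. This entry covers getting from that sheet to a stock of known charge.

1. Divide each net weight by the starting dry solids, excluding hydration water. Appearance cannot establish readiness: dry, white paper that is undercured goes irreversibly black within moments in HCl gas, even without heat, and the assay stock is lost.

2. Bake with ventilation until this ratio has passed its linear decline and almost stopped changing, near one minus urea's starting mass fraction. Reserve three days, because urea and its labile products, the suspected culprits, leave slowly. Remove the dish at the plateau, since overbaking acidifies and browns the paper.

3. Blend, allow about 6% moisture uptake and expose a spatula tip of powder. Nobody knows how much residue is tolerable, so bake the remainder longer if this sample blackens.

4. Hydrolyze for four hours at about 1.1 bar, then purge, suspend and neutralize to pH 6.5.

5. Displace ammonium with 1 M HCl so that it does not distort the titration. Wash to below 50 µS/cm and microfluidize.

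6. Titrate, and check against elemental phosphorus before normalizing copper uptake, because high charge blurs the endpoints.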